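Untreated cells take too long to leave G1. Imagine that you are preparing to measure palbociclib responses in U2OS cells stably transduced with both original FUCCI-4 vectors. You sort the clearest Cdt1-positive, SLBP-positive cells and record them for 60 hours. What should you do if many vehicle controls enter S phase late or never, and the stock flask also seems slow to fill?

Correct the gate first. The clearest-looking cells, those at the top of both the Cdt1 and SLBP axes, display quiescence or senescence markers such as high p21 and low Ki67. They resume cycling well after G1 cells, and some stay arrested for days, which can resemble a drug response. Wait 48 hours or more after passage, then collect cells with dim Geminin, dim Cdt1 and mid-range SLBP.

A new gate does not address the slow stock. Stable H1-Maroon1 may reduce proliferation, though viral dose or selection could be responsible instead. Rebuild without it, since the three other reporters still tell G1, S, G2 and M apart. Before packaging, excise it from the mTurquoise2-SLBP plasmid with EcoRI, religate the gel-purified backbone and verify the junction sequence.

Grow the replacement and the parental line side by side, counting for three to four days. If the replacement is slower, review viral dose, selection and the remaining reporters. If it keeps up, sort with the corrected gate and begin the palbociclib series.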